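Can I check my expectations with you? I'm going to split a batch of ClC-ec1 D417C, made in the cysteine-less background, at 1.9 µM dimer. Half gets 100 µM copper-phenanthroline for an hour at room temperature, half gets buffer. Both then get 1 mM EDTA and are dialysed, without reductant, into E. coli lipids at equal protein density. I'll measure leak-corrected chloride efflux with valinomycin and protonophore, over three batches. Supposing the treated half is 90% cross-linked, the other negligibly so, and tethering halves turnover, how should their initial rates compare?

Let's follow the protein from the split to the chloride trace. In the oxidation tube, each Cys417 can pair with its partner in the same dimer or with another dimer. At 1.9 µM, the neighbouring subunit has a large advantage in effective concentration, so we expect few links between dimers and little loss as aggregate.

Could copper-phenanthroline inhibit by another route? We have no native cysteines to oxidise, and EDTA followed by dialysis should remove bound copper and phenanthroline before the assay. Oxidation of methionine or histidine would survive that cleanup, but it would have to disable a sizeable share of transporters to rival a twofold effect. That seems unlikely under these conditions, and treating the cysteine-less parent the same way would check it.

Next we dialyse. Without reductant the disulfide persists, while EDTA suppresses metal-catalysed oxidation of the control, which we are taking as negligibly linked. Both samples are already dimers, so tethering gives us no obvious reason for different incorporation. At equal protein density they should populate the vesicles similarly, and empty vesicles contribute only leak, which we subtract. Valinomycin and the protonophore prevent voltage and pH gradients from building up, so the initial slope tracks summed turnover.

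We therefore add the two populations: 10% at full speed and 90% at half speed give 0.10 + 0.45 = 0.55. The treated sample's initial rate should be about 55% of the control's, or roughly 1.8-fold slower, with about the same total chloride eventually released.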